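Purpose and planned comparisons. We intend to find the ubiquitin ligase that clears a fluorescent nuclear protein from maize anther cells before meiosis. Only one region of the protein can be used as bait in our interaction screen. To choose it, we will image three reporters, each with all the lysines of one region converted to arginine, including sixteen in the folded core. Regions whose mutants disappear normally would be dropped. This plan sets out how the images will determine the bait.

The core construct carries sixteen substitutions in one folded domain, so its normal disappearance would be a poor reason to reject that bait. In Arabidopsis female spore mother cells, histone H1.1 with a large folded-domain block is depleted like wild type, whereas one of those substitutions alone makes it persist. This is untested for our maize protein, and we will assume it is possible. Dropping the core could aim the entire screen at the wrong region.

We will classify each block as either persistent or unresolved. Within unresolved regions, we will rank lysines by ubiquitination evidence, accepting proteomics from other tissues, and mutate about six of the strongest candidates. Any stabilizing set will be split into its suspected site alone and its remaining sites. Negative sets will lead to other single sites or small combinations.

Every construct will be scored blind beside wild type in several independent lines, and unexpected negatives will be sequenced. Persistence will be reported as a requirement for removal, without claiming ubiquitin attachment at that residue. We will select as bait the region containing a lysine whose substitution causes persistence, even if its full block disappears normally.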